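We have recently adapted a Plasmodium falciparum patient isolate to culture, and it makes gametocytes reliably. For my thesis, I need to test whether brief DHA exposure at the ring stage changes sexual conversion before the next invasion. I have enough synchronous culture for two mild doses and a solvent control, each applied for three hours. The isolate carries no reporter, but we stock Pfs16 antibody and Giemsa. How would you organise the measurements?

The usual approach is to count Pfs16-positive parasites at about 48 hours, but after rings meet DHA, that fraction can grow without any measurable growth in gametocyte numbers. The gap can make no effect look like induction. How widely this applies across isolates is unknown, so compare staining with morphology in yours.

With no reporter, let morphology decide. Take the pulse as day 0 and maintain the washed cultures in N-acetylglucosamine to suppress asexual replication. Obtain a separate parasitaemia for all three arms on day 1, while no schizonts have yet ruptured. On day 4, use Giemsa to count definite gametocytes per red cell. D-shaped and elongated cells qualify, whereas ambiguous round ones do not. Divide this gametocytaemia by the day-1 parasitaemia and multiply by 100, reporting both gametocytaemia and rate.

Confirm majority survival in unblocked side cultures, and take later smears from every arm to look for delay. For staining, use ML10-treated aliquots of the same cultures. Should only their treated-to-control ratio increase, your thesis should report greater Pfs16 positivity with conversion undemonstrated.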